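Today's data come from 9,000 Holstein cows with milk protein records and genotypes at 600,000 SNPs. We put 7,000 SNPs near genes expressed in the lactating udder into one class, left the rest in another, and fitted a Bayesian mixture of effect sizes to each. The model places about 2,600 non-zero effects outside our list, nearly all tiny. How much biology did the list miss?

Those counts cannot tell us yet. Small effects are hard to locate, so models like BayesRC can hand them to linked SNPs in the larger class. Even a complete list can leak hundreds or thousands of effects. Ours could be leakage, missed signal or both.

So simulate phenotypes on these cows' genotypes, matching heritability and keeping our classes. Put every causal variant inside the list, then move increasing fractions outside, refitting replicates each time. Report every scenario that reproduces our counts. If the all-inside scenario does, the counts establish no missed biology, although they cannot prove the list complete.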